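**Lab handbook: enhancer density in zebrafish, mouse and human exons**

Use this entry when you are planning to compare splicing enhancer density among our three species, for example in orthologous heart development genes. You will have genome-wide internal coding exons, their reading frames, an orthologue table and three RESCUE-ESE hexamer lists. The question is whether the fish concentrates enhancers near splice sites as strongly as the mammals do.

Check each list against its species' boundary trends before scanning, and run a common set alongside any list that disagrees. The human and mouse lists agree. The zebrafish list favours amino acids avoided near zebrafish boundaries, even though those boundaries closely resemble mammalian ones, so using it alone might understate or reverse enrichment.

1. **Count A and C in shared and species-specific motifs separately.** This locates unusual subsets. About nine-tenths of zebrafish hexamers are missing from the human list, and these are roughly 40% C and 20% A. The shared ones are about half A.
2. **Trim internal exons to whole codons and halve them.** This prevents any codon from counting twice.
3. **Measure trends without motifs.** Split leucine, arginine and serine into twofold and fourfold blocks, giving 23 groups. At each end, calculate Spearman's correlation between proportional usage and distance over codons 2 to 34. Negative values indicate preference near the boundary.
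4. **Score each group in each list.** Count its codons in all frames and calculate (observed − expected) / standard deviation, using random sets drawn at genomic codon frequencies. This allows for some codons being common anyway.
5. **Rank-correlate scores with trends.** Keep a list if the result is clearly negative, as with the mammalian values of around −0.5. If it is positive or near zero, or you cannot run the check, use both that list and a common set.
6. **Try the human list or shared motifs as the common set.** Their performance in zebrafish is not established. Retain the fish list too, because discarding it could hide a true species difference.
7. **Calculate matches per hexamer window in flanks and cores.** This puts regions of different lengths on one scale.
8. **Compare the species under each choice of list.** Where a difference changes with the list, report both results and record it as unresolved.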